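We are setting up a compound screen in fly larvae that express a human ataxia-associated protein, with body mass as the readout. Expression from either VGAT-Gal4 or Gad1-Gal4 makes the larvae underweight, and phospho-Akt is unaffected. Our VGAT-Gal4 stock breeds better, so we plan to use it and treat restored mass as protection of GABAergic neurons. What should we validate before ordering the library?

Find out which neurons cause the weight loss. These drivers mark different larval populations, neither wholly GABA-positive, and only VGAT-Gal4 includes the growth-controlling insulin-producing cells (IPCs). Your screen could therefore select compounds that protect IPCs, despite the normal phospho-Akt.

Whether your protein acts there is unknown, so express it with Ilp2-Gal4. Also block its expression in IPCs by adding Ilp2-LexA and LexAop-Gal80 to your screening genotype, confirming the block by staining. Weigh each sex against matched controls. If mass recovers, even partly, IPCs probably contribute to your readout.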